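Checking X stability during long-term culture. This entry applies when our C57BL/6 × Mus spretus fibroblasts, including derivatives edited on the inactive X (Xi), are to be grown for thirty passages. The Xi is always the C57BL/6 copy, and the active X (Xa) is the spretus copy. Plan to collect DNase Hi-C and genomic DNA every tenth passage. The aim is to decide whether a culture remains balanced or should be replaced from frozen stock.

1. Keep primary alignments with mapping quality of at least 30 and remove duplicates, so that ambiguous or repeated reads do not count.
2. Select allele-assigned pairs linking different chromosomes. This is the critical step, because same-chromosome pairs add a spurious Xi excess of about 10–20%.
3. Count read ends and compute [B(X)/S(X)] / [B(genome)/S(genome)], where B is C57BL/6 and S is spretus. One Xi with one Xa reads within a few percent of 1.
4. Normalize each library to itself, since dividing by the unedited line can leave false gains. Inflation varies between lines, perhaps through Xi folding or perhaps through clone or library traits such as the share of same-chromosome pairs, with neither the front-runner.
5. Review each autosome, because aneuploidy alters the baseline.
6. Obtain the ratio from all pairs and from DNA too. A rise limited to all pairs indicates counting bias. Give DNA the final say, as the step 2 counts might miss an emerging subpopulation.
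7. Examine suspected imbalances by X-paint FISH, which also tells 1:1 from 2:2. Replace the culture only when an abnormality is confirmed.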